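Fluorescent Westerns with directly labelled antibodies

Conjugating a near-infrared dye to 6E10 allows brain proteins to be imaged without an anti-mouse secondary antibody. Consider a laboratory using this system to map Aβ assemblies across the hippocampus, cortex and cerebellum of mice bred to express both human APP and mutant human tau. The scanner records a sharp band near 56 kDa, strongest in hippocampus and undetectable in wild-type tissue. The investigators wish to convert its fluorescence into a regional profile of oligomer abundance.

Direct labelling removes the signal caused by a secondary antibody binding tissue IgG, but it leaves any unwanted binding by 6E10 itself. Brain lysate from mice with mutant human tau and no human APP can give a 6E10 band at about 55 kDa, which size alone cannot separate from a putative dodecamer. Wild-type tissue lacks both transgenes and cannot distinguish the two. The regional profile could therefore be a map of tau expression.

The decisive addition is a tau-only transgenic, used as follows.

1. Prepare each region from tau-only animals of the same age, using the same extraction. Match tau isoform, mutation and expression where possible, ideally with littermates.
2. Load these beside the experimental samples, with APP-only tissue, background-matched wild-type and synthetic Aβ.
3. Image a duplicate without labelled 6E10 to check background fluorescence. If any confirmatory blot uses an anti-mouse secondary, include a secondary-only duplicate with the tau-only lysate, because IgG heavy chain runs near 50 kDa.
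4. Probe another blot for total human tau. A negative control lane is informative only when it contains at least as much tau as the experimental lanes.
5. Suspect cross-reactivity if a tau-only band requires 6E10, is absent from wild-type and comigrates with tau. Exclude the corresponding experimental band from Aβ totals pending identification. Subtraction is unsound because tau levels can differ between genotypes.
6. Test whether tau immunodepletion removes the band relative to mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it. Bands restricted to APP-expressing animals must still be distinguished from APP fragments such as C99, near 12 kDa.

These steps are reasoned precautions. The band is known from an incidental observation in one tau line using indirect detection, and tau has not been confirmed as its source. Each laboratory should determine whether it occurs in its own extracts.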